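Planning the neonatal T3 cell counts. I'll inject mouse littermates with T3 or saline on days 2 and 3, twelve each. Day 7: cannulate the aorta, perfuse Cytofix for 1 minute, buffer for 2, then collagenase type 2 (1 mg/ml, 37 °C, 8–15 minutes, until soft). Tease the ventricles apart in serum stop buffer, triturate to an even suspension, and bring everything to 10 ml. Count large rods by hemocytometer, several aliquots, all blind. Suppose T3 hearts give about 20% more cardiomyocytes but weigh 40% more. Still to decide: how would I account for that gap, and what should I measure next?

The gap is most likely explained by larger cardiomyocytes, so that T3 has increased both cell number and cell size. The next measurement is cell volume.

The two effects multiply. With 1.40 times the mass and 1.20 times the cells, mass per cardiomyocyte is 1.40/1.20, or about 1.17 times control. If myocytes occupy a similar fraction of the tissue in both groups, each should be roughly 17% larger. That would correspond to about 8% greater width at constant length, or about 5% in every dimension.

Could collagenase simply release more cells from T3 hearts? To create the whole count difference, controls would have to lose about one cell in six beyond any loss from treated hearts. That would be a concern if I were collecting only the cells shed during a fixed digestion time. Here, brief fixation protects the cells, each heart is digested until soft, and the entire ventricles are dispersed to an even suspension, with no filtering or discarded fraction. A sixth of the tissue left undigested would be obvious as fragments. Differences in digestion rate should therefore change the time needed, with little effect on the count, and I can take the 20% as a real increase.

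I will photograph cells from the same suspensions, still blind, and measure length, width and area for roughly 100 per heart, with confocal stacks on a subset for volume. The comparison will use each heart's mean, giving twelve values per group. A DNA stain will let me compare sizes within mononucleated and binucleated classes, since binucleation is well under way by day 7 and accompanies enlargement.

A volume increase near 17% would close the gap. If it is clearly smaller, I will examine sections for additional vessels and interstitium, and compare wet and dry weights for extra water.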